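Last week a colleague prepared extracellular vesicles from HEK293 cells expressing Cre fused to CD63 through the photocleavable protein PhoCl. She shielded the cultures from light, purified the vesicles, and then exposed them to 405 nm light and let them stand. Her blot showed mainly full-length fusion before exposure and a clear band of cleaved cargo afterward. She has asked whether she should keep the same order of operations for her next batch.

Most people would load the intact fusion first and trigger release afterward, and here that is sound. The sequence fails with NS3 linkers held back by asunaprevir, which barely resume cutting in purified vesicles and are better produced without the drug. Her linker is broken by violet light, which passes through the membrane, and no protease has to recover.

She should keep her order of operations. For each batch, she can blot equal particle numbers from dark and illuminated aliquots, then use the shortest exposure that gives near-maximal cleaved Cre per particle.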